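Picture a blot with one sharp band near 15 kilodaltons, detected by a small antibody fragment. Run each candidate histone by itself, and every lane is blank. The antibody needs H2A and H2B together, and in an extract they probably pair up again on the membrane.

Now take a variant of antitrypsin, in which a fucose sugar helps it capture a protease. Clip the ends off the sugar chain and that help disappears, probably because the fucose worked through those ends. Both times, you keep the piece you care about and lose the company it needs.

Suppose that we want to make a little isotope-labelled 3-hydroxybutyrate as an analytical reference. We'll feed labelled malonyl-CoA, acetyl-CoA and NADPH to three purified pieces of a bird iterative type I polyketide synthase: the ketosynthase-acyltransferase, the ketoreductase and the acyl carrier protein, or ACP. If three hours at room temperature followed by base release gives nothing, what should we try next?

Again we are expecting a piece to work without its neighbours, and that can weaken a perfectly real interaction. Our lone histone, so to speak, is the ACP. Once excised, it can be loaded normally and still give no product with its own active ketosynthase, possibly because it depends on being tethered. You could waste your label on longer incubations and new linkers, then throw away good enzyme.

Our analogies suggest putting the assembly back together, but this enzyme happens to allow something easier. Use *E. coli* holo-ACP, which naturally works as a separate protein. Better still, include it on day one. Compare the carriers at 100 µM holo-protein with 5 µM of each enzyme, and check carrier loading and ketosynthase priming by mass spectrometry. If neither delivers product, put the ketosynthase fragment under suspicion too, and try the intact synthase.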